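Attach the enzyme glutaredoxin to a fluorescent redox sensor, and the potential at which half the sensor is oxidized can drop by about ten millivolts, possibly through strain. Convert your signal using the unattached sensor's value, and cells look more oxidizing than they are.

Now take software that counts how often a protein crosses a membrane. Programs with similar general scores can differ enormously within one family, probably because one weakness recurs across similar sequences. Trust the advertised score, and you may expect far too many correct counts.

Both numbers were earned on one population and spent on another.

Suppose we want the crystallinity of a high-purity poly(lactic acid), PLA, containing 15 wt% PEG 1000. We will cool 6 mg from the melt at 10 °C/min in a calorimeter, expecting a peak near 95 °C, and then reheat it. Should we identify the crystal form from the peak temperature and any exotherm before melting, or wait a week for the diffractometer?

Ask where the quick route's rule comes from. "Below 100 °C means the disordered α′ form" describes neat PLA, our unattached sensor. Like a general benchmark, it silently assumes that the new case resembles the old. It would have us choose α′ and divide the measured heat by 81 J/g. If the crystals are really α, worth 106 J/g, then 30% crystallinity becomes 39%.

And this blend does form α on cooling, because polyethylene glycol (PEG) lowers the temperature at which α grows. The exotherm won't rescue you, since it can come from a little α′ that grows during reheating without a peak of its own. So wait for the diffractometer. Take one pattern after cooling and more during reheating, watching for low-angle shoulders on the α reflections. Use the α enthalpy for the cooling crystals, and the α′ enthalpy only for what reheating adds.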